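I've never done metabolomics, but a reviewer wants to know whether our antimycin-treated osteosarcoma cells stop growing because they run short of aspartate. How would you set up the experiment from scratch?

I'd pair a targeted aspartate measurement with a growth rescue, since low aspartate alone doesn't establish cause. Ask a core facility for LC-MS of aspartate, asparagine, malate and nucleotides, and agree on the extraction first.

- Use pyruvate-free DMEM with 10% dialysed serum, after confirming that the arrest persists. Pyruvate can restore aspartate synthesis. Include 50 µg/mL uridine throughout, because antimycin separately blocks pyrimidine synthesis.
- Treat six-well plates with vehicle or your usual antimycin dose for about 8 and 24 hours. Run three independent experiments in triplicate, with parallel wells for cell counts and a cell-free blank.
- Rinse quickly with ice-cold saline, add 1 mL of 80% methanol at −80 °C, and scrape on dry ice. Spin cold and store the supernatant at −80 °C. Include labelled aspartate as an internal standard.
- Count cells over four days with and without antimycin, adding nothing, 10 to 20 mM aspartate (pH adjusted), or 1 mM pyruvate. Include a set without uridine.

A fall in aspartate plus rescue by aspartate supports the reviewer's idea, whereas rescue by uridine alone points to pyrimidines. Aspartate enters most cells poorly, so if only pyruvate works, express the transporter SLC1A3 and retry with about 150 µM aspartate before ruling it out. If nothing rescues growth and your dose is micromolar, check that other antimycin lots and myxothiazol also cause arrest at doses that block respiration, since antimycin is a fermentation mixture and some lots may have effects beyond complex III. Without a core facility, a fluorometric aspartate kit can do, though it needs more cells.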